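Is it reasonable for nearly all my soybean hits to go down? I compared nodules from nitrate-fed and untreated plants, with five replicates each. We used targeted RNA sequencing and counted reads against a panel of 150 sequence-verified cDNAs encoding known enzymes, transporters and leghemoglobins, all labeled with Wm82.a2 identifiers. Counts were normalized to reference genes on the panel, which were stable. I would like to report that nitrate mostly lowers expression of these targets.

Yes, that reading is reasonable. One-sided soybean lists can mislead when reads are counted against the whole Wm82.a2 annotation, whose ribosomal DNA models move together if rRNA carryover differs between treatments. Your reference contains only verified protein-coding cDNAs, so none of those models can be among your hits. Apply your planned multiple-testing correction and report the number changing each way, with fold changes. Nitrate is well known to suppress nodule activity, so widespread decreases make sense. Keep the conclusion specific to the panel, as you propose.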